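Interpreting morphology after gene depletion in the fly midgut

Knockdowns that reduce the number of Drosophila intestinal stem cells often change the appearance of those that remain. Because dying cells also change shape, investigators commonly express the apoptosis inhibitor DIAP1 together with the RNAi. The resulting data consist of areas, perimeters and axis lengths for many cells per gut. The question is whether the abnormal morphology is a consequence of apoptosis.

Reading every remaining abnormality as independent of apoptosis overlooks that DIAP1 can itself make stem cells larger. Since convolution rises with size even in controls, DIAP1 may imitate a shape defect too. This enlargement is sparsely documented and unexplained, so each experiment should measure it.

The design therefore requires four age-matched genotypes: control, DIAP1, RNAi, and both. After confirming that DIAP1 reduces cell loss, compare area distributions. A size effect persists demonstrably only when the combination exceeds DIAP1 alone, and a tie is inconclusive.

For shape, plot form factor (4π × area/perimeter²) against area, consulting aspect ratio to recognize simple elongation. Where sizes differ and shape follows size, restrict the comparison to similarly sized cells, with guts as replicates. Test the combination against DIAP1 for persistence and against RNAi for rescue. Deformation that exceeds the former and resembles the latter argues against apoptosis as the main cause, though not against other modes of death. Give cell counts, results at several cutoffs, and the unrestricted comparison.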